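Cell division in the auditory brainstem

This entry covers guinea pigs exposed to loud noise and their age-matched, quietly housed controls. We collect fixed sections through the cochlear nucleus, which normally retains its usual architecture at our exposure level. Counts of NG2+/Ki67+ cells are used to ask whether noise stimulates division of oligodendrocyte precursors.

Exclude Iba1+ cells before calling any dividing NG2+ cell a precursor.

1. Add Iba1 to every NG2/Ki67 stain, because dividing microglia can be NG2+, branched and nonvascular in undamaged-looking tissue.
2. Confirm labeling around each nucleus in confocal slices about 0.5 µm apart, because neighboring processes touch.
3. Accept only nonvascular NG2+/Iba1− cells as presumptive precursors, because Iba1 marks microglia and macrophages.
4. Record the excluded fraction in each group, because it is uncertain after noise. Insults can multiply dividing microglia sharply, about eightfold in young adult rats a week after 10 Gy.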